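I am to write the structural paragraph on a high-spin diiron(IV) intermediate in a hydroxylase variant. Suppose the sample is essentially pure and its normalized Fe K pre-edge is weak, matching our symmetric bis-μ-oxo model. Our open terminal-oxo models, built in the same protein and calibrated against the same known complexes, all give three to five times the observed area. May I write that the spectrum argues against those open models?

I first need to ask whether the competing structures predict different things at the area in question. Trouble arises when a pre-edge is intense. An asymmetric closed core with terminal hydroxide can then match as well as an open core, and a comparison with only a symmetric reference would discard closed structures too soon.

Here the peak is weak. The existence of additional intense closed structures would do nothing to rescue an open model that predicts several times too much absorption. The calibration is shared, the sample represents the intermediate, and the gap dwarfs an area uncertainty of 10% or somewhat more. I can make the ordinary comparison without building extra asymmetric models for this claim.

I'll tabulate the observed and calculated areas with their uncertainties, so that each open candidate is judged on its own mismatch. Then I'll write that the pre-edge argues against all the open terminal-oxo models considered and is consistent with the symmetric closed core.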